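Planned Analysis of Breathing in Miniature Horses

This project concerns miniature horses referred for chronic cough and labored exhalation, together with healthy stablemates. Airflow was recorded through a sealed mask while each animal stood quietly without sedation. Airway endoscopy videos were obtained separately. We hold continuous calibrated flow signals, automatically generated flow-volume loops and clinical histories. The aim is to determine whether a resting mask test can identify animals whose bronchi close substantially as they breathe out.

The main analysis will describe emptying over time. Dogs with severe bronchial collapse can show fast initial emptying and an extended, nearly flat tail of flow without a scooped loop. The tail holds so little volume that loops conceal it. Its occurrence in horses is a hypothesis, but an analysis confined to loops could overlook it.

1. An analyst unaware of the diagnoses will choose five to ten stable breaths per animal and retain their original time sampling. Zero flow will be verified to prevent drift in integrated volume. Only a sustained inspiration will end an expiration, so noise cannot shorten it.

2. Flow will be graphed against time with a marker at 25% of the expiratory peak. The low-flow fraction will equal the time from the post-peak fall below this marker to the end of expiration, divided by expiratory time, Te. Healthy horses often exhale in two phases, so breaths that rise above the marker again will be reported separately.

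3. The volume awaiting exhalation, V(t), will be graphed against time and examined for a steep fall that levels off. Area percentage will equal 100 × ∫V(t)dt / (tidal volume × Te), integrated across expiration. Uniform flow corresponds to 50%, with smaller values indicating earlier emptying.

4. Peak expiratory flow will be divided by peak inspiratory flow, with an increase treated as supporting evidence.

5. We will report medians for each animal and reread traces with intermediate or discordant indices. A tail must recur and must not be attributable to mask leakage or a pause. Loops will be retained as secondary displays.

The canine flags, a fraction above 0.14 or an area of 31% or less, are provisional even in dogs. Equine thresholds will be developed against blinded endoscopy and tested in new patients, including those with equine asthma. Normal values will not rule out collapse.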